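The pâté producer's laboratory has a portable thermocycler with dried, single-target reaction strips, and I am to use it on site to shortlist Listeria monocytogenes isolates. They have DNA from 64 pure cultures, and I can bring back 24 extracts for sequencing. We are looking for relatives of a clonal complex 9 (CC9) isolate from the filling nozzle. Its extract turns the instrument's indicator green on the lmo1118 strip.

I had better pack strips for their other common complexes too. Even the nozzle isolate's closest relatives may have lost lmo1118, so collecting only green results could leave matches behind. A negative extract stays there only if another strip firmly identifies it. That means reading the raw cycle thresholds, since the indicator might accept weak cross-reactions. Using known positives and negatives at comparable concentrations on this machine, I will put each limit just past the early true positives. Extracts that no strip claims come home for sequencing first, and CC9 positives fill the box.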